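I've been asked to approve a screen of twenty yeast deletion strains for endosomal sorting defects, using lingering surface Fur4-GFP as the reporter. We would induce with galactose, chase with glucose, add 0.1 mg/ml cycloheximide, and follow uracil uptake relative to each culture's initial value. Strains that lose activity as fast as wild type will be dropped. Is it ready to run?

Unequal expression is the obvious objection, but each culture is normalized to itself.

What bothers me is that we detect the defect indirectly, through a consequence that must survive our assay conditions. Suppress the consequence, and defective cells pass as normal.

Sorting mutants retain Fur4 at the surface by sending it back after internalization. Cycloheximide somehow makes that recycling undetectable in vps37Δ, and I suspect it would in similar mutants. We could drop our best candidates.

I'll first confirm the block with our reporter in starved vps37Δ cells, refed with and without the drug. Then each strain gets two arms after glucose shutoff, followed for up to two hours: 40 µg/ml uracil, which allows recycling, and cycloheximide. A shallow semilog slope in cycloheximide suggests slow internalization. Delay with uracil alone suggests increased recycling, and those are the strains I'll keep, checking their surface Fur4 ubiquitination because the triggers differ.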